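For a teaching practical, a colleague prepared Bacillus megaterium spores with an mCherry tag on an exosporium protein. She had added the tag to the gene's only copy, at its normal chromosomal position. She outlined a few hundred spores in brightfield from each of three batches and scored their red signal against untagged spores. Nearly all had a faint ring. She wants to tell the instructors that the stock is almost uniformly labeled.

Report the counted fraction for each batch as it stands, dividing fluorescent spores by spores scored. Her conclusion is sound.

Claims of uniform labeling go wrong when a fusion sits on a replicating plasmid and drug resistance is taken as proof of fluorescence. Such strains can yield many dark spores despite marker retention above 99%. Her tag is on a single chromosomal gene, and she scored the spores themselves, so that concern does not apply. Faint but consistent rings are what this arrangement usually gives. The stock can go to the class.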